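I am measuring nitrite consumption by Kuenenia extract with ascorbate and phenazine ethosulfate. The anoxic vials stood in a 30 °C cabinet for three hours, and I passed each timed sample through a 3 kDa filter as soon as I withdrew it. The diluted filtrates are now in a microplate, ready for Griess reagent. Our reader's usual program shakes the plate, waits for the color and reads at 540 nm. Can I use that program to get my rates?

Yes, use the usual program. Shaking is a concern while anammox extract is reducing nitrite, because it has been observed to lower activity during that incubation. Your filters held back the enzymes, so turnover ended at sampling. Mixing the filtrates cannot change how much nitrite the extract consumed, and it helps the color develop evenly.

1. Add nitrite standards and a reagent blank to the plate, made in the same dilution of assay mixture as the samples. This matters because ascorbate can interfere with the color reaction.
2. Add Griess reagent, shake as programmed and allow every well the same development time.
3. Read at 540 nm, confirm that the samples fall within the standard curve, and multiply by the dilution factor.
4. Plot nitrite against sampling time and fit the linear part. Subtract the rate of loss in enzyme-free incubations.
5. Divide the corrected rate in µM/s by the protein concentration of the original reaction in mg/mL. The result is specific activity in nkat/mg.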